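Magnetic bead cleanup is meant to recover DNA while leaving contaminants in solution. With short single strands, however, capture depends sharply on length. Unless enough isopropanol is added, the shortest are discarded with the contaminants, and the product misrepresents the starting mixture.

Rinsing roots is meant to remove unattached bacteria before counting. It also dislodges the thick films built by aggregating strains, which then seem poorer colonisers than they are. Both purifications take away a particular class of the very thing sought.

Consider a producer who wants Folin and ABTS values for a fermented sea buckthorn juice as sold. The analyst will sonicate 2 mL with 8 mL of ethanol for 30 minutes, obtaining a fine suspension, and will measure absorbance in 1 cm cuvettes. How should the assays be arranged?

The optics demand that solids be removed, and whatever clings to them is removed as well. Like the short strands and loose films, compounds associated with pulp probably end up as waste. Clarifying this extract at the start understates both results by around a fifth, and Folin sometimes by a third.

Unlike bead binding, this step is better moved than tuned, since centrifuging hard loses no less Folin signal than filtering. Resuspend the extract and carry out each reaction before clarification. Then filter through 0.22 μm nylon and read without delay, treating standards and blanks the same way. Compare filtered and unfiltered reacted standards too, because ABTS dye retained by the membrane would imitate antioxidant activity.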